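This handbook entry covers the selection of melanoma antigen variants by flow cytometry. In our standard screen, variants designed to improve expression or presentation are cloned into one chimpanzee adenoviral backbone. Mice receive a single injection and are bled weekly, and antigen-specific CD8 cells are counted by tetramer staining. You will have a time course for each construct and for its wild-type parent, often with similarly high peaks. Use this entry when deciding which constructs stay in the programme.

Most people would first dilute the vectors, repeat the staining and retire anything that still matches the parent. This can lose a good antigen. Dilution reduces the number of transduced cells, but each may still make enough antigen to conceal a poorer design, and extra bleeds would not change that. This mechanism is a hypothesis with limited evidence, so test each tie directly.

1. **Move tied variants and the parent into a weaker format.** This matters most, because it gives antigen quality a chance to limit the response. Begin with 1.5 µg of mRNA in lipid nanoparticles, primed and boosted intramuscularly. For antibody-only questions, try 5 µg of protein in squalene emulsion.
2. **Pilot the parent.** Responses should be above background but clearly below the adenoviral level, leaving room to see improvement.
3. **Size the groups.** Start near ten mice and refine with n ≈ 16(s/log10 F)², where s is the standard deviation of log10 responses and F is the fold difference that matters. Add mice for multiple comparisons, since small groups produce inconclusive ties.
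4. **Stain with tetramers carrying the wild-type epitope.** Tumours present that version. Report variant-to-parent ratios and confidence intervals by platform, because pooling can blur a difference.
5. **Test variants aimed at antigen-presenting cells in human cells.** Effects can differ between species. Transduce monocyte-derived dendritic cells with each vector, paired within about six donors. Read surface antigen and viability at 48 hours, adding autologous T cell expansion where practical.
6. **Retain reproducible winners that are no worse in our vector.** Retire a variant when the sensitive tests also exclude a useful gain. Check winners with conformation-specific antibodies, because mutations can disrupt folding.
7. **Test tumour protection and benefit in the final vector.** Success in a weaker format guarantees neither.

Skip the second platform if only adenoviral performance in mice matters. Variants aimed at HLA binding or tolerance still require suitable transgenic mice.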